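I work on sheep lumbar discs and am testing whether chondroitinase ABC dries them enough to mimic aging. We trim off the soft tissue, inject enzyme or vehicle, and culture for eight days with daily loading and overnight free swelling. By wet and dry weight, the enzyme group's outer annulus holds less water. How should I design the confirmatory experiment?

Set aside randomly chosen discs from every sheep and measure them on the day of dissection. Without that baseline, you cannot tell whether enzyme discs dried or vehicle discs took up water. In bovine culture, control outer annulus can swell, so papain-treated tissue appears dehydrated despite staying near its native level. Results are inconsistent across labs and may not carry over to your species or enzyme, so pilot fresh against vehicle discs and size the experiment from that.

Use one washing routine and harvest at one point in the loading cycle. Keep outer annulus, inner annulus and nucleus separate, weigh promptly, and freeze-dry to constant mass. Percent water is 100 × (wet − dry)/wet. Compare each pair of groups, allowing for sheep and adjusting intervals for multiple comparisons.

Enzyme values below baseline support drying, and vehicle values above it indicate swelling. Both can occur together. Call enzyme tissue unchanged only if its interval against baseline sits within a margin chosen beforehand. Confirm digestion by measuring glycosaminoglycan in tissue and medium.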